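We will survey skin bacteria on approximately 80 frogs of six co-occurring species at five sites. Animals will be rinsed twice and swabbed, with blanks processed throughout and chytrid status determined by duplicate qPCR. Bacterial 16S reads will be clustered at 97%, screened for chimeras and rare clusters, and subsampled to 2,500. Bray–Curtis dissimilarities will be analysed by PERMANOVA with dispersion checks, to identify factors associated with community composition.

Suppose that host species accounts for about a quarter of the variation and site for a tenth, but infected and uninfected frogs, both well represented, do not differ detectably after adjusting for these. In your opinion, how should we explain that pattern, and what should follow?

Bray–Curtis compares samples by the abundances of their bacterial clusters, so it mainly reflects the common members. PERMANOVA then partitions those differences among factors, and the dispersion checks help distinguish shifts in composition from unequal spread. Rinsing and blanks limit the contribution of transient bacteria and contaminants.

Would another measure tell a different story? A presence-based or phylogenetic one would change the percentages somewhat. However, host species explains about two and a half times as much as site, so reversing the order would take a substantially different pattern among rare or related taxa. Even that would describe another aspect of the community and leave this abundance result intact. Bray–Curtis suits the question.

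I would conclude that host species is the strongest measured correlate of skin community composition, with a smaller contribution from locality. Because the species share sites, geography alone is a poor explanation. Differences in skin secretions, shedding and microhabitat use probably select different bacteria from the local pool. Chytrid status shows no detectable additional association, and with both groups well represented, a large shift shared across species is unlikely, although small effects remain possible.

Report the effect sizes, including that for infection, and identify the clusters that distinguish the hosts. The natural next study would compare skin chemistry and environmental bacteria across species, or house the species under common conditions, to learn how that selection arises.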